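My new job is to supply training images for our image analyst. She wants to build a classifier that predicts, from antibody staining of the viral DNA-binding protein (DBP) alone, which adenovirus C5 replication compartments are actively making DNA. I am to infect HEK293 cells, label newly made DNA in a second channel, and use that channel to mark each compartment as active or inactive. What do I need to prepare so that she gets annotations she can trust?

Her classifier will learn whatever my DNA channel tells it, so the label has to work in HEK293. My first instinct would be ethynyl-deoxycytidine (EdC) and copper click, as for A549 cells. But HEK293 and HER911 are the two lines in which EdC is known to miss adenoviral DNA that is really replicating. I would be marking active compartments as inactive, and the whole training set would be wrong.

Perhaps these cells lack enough cytidine deaminase to turn EdC into something usable, but that is only a guess. I don't need to settle it, because 5-vinyl-2′-deoxyuridine (VdU) labels the viral DNA in them.

Then I need the right detection reagent. The conventional tetrazines XFD488-6MT and 5-TAMRA-6MT fail for this purpose and would leave me with false negatives all over again. I need acridine orange–6-methyl-tetrazine, AO-6MT, which intercalates into DNA and detects VdU there.

At the bench, I will put 50 µM VdU on the cells 16 hours after infection and fix them at 20 hours. Every batch gets an infected coverslip with no VdU. Next I permeabilize and immunostain DBP. Last comes the dye, made fresh at 50 µM in PBS and left on for 4 hours at 37°C. That is double the time for copper click, so I will book the microscope accordingly.

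She may ask for live images, but prolonged AO-6MT exposure stalls replication in living VdU-labeled cells, so this will be a fixed-cell set. I also have to keep the channels clean, or the model could learn from bleed-through. That means no GFP, which overlaps with acridine orange, and a well-separated fluorophore for DBP.

For the annotations, I will outline compartments from DBP and call them active when their AO-6MT signal clearly exceeds that batch's no-VdU control. I am ordering VdU and AO-6MT today.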